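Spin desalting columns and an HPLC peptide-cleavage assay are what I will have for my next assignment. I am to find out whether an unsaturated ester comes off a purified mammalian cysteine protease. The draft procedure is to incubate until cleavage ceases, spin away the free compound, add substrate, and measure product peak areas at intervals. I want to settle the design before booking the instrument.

A column lowers free inhibitor just as dilution does, so what matters most is the age of the mixture when I spin it. Some unsaturated esters halt cathepsin L in half an hour, and activity is still recoverable at one hour, but hardly any is at twelve. Their initial complexes presumably mature into irreversible adducts. Spinning as soon as cleavage ceases could make my compound look more readily removable than it later becomes.

After checking that protease and ester keep overnight, I'll start with spins at 1 and 12 hours. Vehicle samples and known reversible and irreversible inhibitors will get identical waits and columns. I'll plot peak area against reaction time and divide each final steady slope by its same-age vehicle slope, allowing for both ageing and column losses.

Even a reversible aldehyde shows dwindling recovery with cathepsin L. If mine dwindles, I'll withhold "irreversible" unless the late sample stays inactive through prolonged dialysis and retains its adduct by mass spectrometry. For "reversible", I need substantial, matching recoveries. I'm booking two HPLC sessions.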